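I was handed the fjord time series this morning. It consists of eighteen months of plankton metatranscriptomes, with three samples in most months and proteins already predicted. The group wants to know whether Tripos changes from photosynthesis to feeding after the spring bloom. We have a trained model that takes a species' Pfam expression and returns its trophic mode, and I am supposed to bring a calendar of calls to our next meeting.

Before anything reaches the model, I have to decide which transcripts belong to Tripos. Whatever my reference lacks will look switched off, so the database itself could decide whether I see a seasonal change. Good accuracy on cultures won't protect me, since those never needed binning.

So I need two calendars. I'll search EukProt and PhyloDB separately with matching settings, after checking their Tripos coverage and whether they share sources. Best hits above 90% identity will do as an unvalidated start. I'll keep the model's features, zero the missing ones, use its training scaler and skip profiles failing its completeness rule. Each database then gets its own monthly majority vote.

If only one calendar switches, my answer is "unresolved", and I'll inspect which contigs and features differ. I have no grounds for picking a favourite.

Even if they match, I want each bin's KEGG totals underneath, with photosynthesis and carbon fixation set against digestion, fatty acid degradation and autophagy. A shift that fits those too is worth presenting as a prediction for feeding experiments.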